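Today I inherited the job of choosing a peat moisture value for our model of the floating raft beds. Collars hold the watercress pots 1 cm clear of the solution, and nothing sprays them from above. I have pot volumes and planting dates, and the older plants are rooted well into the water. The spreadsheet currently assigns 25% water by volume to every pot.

That value might suit new transplants, but I cannot extend it to plants whose roots have crossed. Just three roots clinging together could wick enough to keep their peat above 70%. Age alone will not tell me which have bundled.

I will look underneath with an inspection camera, since raising a raft would pull roots together, and tally unconnected, separate and bundled roots. Then I will oven-dry peat from each category and enter separate values, using 100 × grams lost / pot cm³. Evidence for rafts is thin, so I will also part some bundles and watch for drying against intact neighbours.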